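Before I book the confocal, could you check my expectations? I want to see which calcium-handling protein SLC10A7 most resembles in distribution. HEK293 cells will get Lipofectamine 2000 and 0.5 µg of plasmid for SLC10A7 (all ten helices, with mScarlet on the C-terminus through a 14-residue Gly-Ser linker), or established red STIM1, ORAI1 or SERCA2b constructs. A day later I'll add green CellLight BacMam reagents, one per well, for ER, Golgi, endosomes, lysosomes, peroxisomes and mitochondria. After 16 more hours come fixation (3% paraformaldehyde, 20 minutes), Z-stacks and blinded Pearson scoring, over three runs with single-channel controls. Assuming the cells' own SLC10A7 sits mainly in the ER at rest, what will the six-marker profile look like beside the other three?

Your red proteins get about 40 hours of expression and the markers 16, against roughly an hour or a few for fluorophore maturation and trafficking, so both have time to settle.

The main concern is overload. Half a microgram is roughly 10¹¹ plasmids, and bright cells could saturate ER retention and spill SLC10A7 into the Golgi or lysosomes. However, this is an ordinary dose, and changing the ranking would take substantial redistribution in most scored cells. The tag could also disturb sorting, but with all ten helices and a flexible linker, wholesale rerouting is unlikely.

Resolution matters for the smaller scores. ER tubules are roughly 50–100 nm wide, against about 250 nm lateral and 700 nm axial resolution, so neighbouring organelles will overlap somewhat. That should raise their correlations without rivalling a true match across the network.

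I'd book it. Expect SLC10A7 to correlate most strongly with ER, less with Golgi, and weakly to modestly with endosomes, lysosomes, peroxisomes and mitochondria. SERCA2b and resting STIM1 should share that profile, probably too closely for you to name one as the better match. ORAI1 should stand apart, with a lower ER score and some Golgi or endosomal overlap, because it mainly occupies the plasma membrane, which your panel doesn't label.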